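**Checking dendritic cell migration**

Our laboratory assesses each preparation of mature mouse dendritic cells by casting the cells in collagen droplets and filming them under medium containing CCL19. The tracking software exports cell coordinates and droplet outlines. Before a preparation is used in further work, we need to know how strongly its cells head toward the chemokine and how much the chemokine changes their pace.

Judge direction against chemokine-free and reversed droplets, and use droplets with CCL19 on both sides to assess speed. Do not automatically subtract their outward movement. The gel may bind chemokine and leave a weak gradient despite equal dosing, so subtraction can discard real chemotaxis and make a modest preparation look unresponsive.

1. **Cast four conditions per mouse.** Add CCL19 to medium alone (test), neither compartment (blank), both equally (uniform), and gel alone (reversed). Pairing keeps differences between animals out of the comparisons.
2. **Fix the frame interval and include stationary beads.** Beads reveal position noise, which adds false speed. Widely spaced frames hide turns and understate speed.
3. **Select one window from a pilot movie.** Directional responses can fade, and timings from other cell types may not transfer.
4. **Calculate the readouts.** Outward velocity is v = mean[r(t+Δt) − r(t)]/Δt, where r is distance from the center. Speed is s = mean(step length)/Δt. The index v/s expresses how directed the movement is.
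5. **Record chemotaxis as v(test) − v(blank).** The blank has no added CCL19 to form a gradient. Verify that its v is near zero, and give confidence intervals across mice.
6. **Record chemokinesis as s(uniform) − s(blank).** This captures stimulation without the imposed gradient.
7. **Record v(uniform) separately.** When it is positive, v(test) − v(uniform) is conservative, so never reject a preparation on that difference alone.
8. **Look for negative v in reversed droplets.** This ties direction to CCL19. Magnitudes may differ because exposure histories differ.
9. **Rotate stimulated tracks randomly around their starting points.** Exclude the rim and confirm that observed v exceeds the resulting distribution. Sluggish blanks can miss artifacts that require movement.

The drift is known only from limited neutrophil work, and binding has not been established as its cause. Subtraction is acceptable if your uniform droplets show no drift or free CCL19 is verified to be even.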